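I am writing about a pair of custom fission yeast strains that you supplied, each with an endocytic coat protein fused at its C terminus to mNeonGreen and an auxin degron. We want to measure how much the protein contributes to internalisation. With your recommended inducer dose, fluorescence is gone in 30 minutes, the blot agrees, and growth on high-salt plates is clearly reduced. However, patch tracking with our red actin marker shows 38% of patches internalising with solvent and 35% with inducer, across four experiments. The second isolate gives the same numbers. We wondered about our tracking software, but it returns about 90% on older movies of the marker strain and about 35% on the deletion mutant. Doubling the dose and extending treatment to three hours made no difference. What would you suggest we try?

The likeliest explanation is that our mNeonGreen-degron tag has already impaired the protein. Your solvent control, at 38%, matches the deletion mutant, so there is almost no internalisation function left to remove. The salt response could reflect a separate or less demanding function, and both isolates would share a tag defect. I would stop increasing the dose.

Image the marker strain, the deletion, a TIR1-only strain and the tagged strain with and without TIR1 in one session, with and without solvent. That separates three causes:

1. If the tagged strain is defective without TIR1, the fusion is responsible. I would rebuild with only a flexible linker, a minimal degron and a short epitope such as HA, selecting by drug marker and checking depletion by blot. You track patches with the actin marker, so mNeonGreen adds bulk you don't need. Size may not be the cause, as any tag could obstruct a C-terminal interaction. If the defect persists, move the small tag to the N terminus under the native promoter, or to a poorly conserved internal loop.
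2. If the defect needs TIR1, and the TIR1-only strain is normal, suspect degradation without inducer. Compare untreated protein levels, and switch to OsTIR1(F74G) with 5-Ph-IAA or an equivalent low-background system.
3. If the marker strain also scores poorly now, check solvent, temperature, mounting and illumination, since the older movies only validate the software.

Please send us the results so we can work out a replacement, which should score near 90% uninduced alongside the marker strain. If no tag is tolerated, repressing the untagged gene with an nmt81 promoter is a slower fallback. Meanwhile, your deletion data are the best estimate of the protein's contribution.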